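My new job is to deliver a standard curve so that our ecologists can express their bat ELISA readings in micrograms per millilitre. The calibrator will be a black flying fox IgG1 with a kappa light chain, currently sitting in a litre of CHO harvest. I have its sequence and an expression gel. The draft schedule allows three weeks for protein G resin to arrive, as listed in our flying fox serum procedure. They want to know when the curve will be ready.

The curve needs pure calibrator, but I may not need that wait. Our procedure reflects the pooled subclasses in serum, whereas I should choose by my construct's subclass and Fc contacts. Recombinant black flying fox IgG1 comes off either protein A or protein G as functional antibody, so I'll start on the protein A we already stock. Equal yield isn't established, so I'll load below capacity and compare heavy chain in the starting material, flow-through and eluate. Unless substantial intact antibody stays unbound, I can quantify the product and schedule the dilutions.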